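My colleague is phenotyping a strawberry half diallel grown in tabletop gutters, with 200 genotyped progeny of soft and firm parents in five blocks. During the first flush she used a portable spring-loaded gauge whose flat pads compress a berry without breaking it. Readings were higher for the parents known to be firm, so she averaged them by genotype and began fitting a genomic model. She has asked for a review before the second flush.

Ranking the parents sensibly does not show that the gauge captures inherited differences among their progeny. Like a benchtop compression tester, it gives one number that may combine skin, flesh, size and turgor. Separate hand scores for the two tissues can carry much more genetic signal, and they can expose loci that strengthen one while weakening the other. I recommend making them the primary traits for the second flush.

1. Hold a joint training session. Everyone should use the same thumb rub for skin, from 1 for very fragile to 9 for very strong, and the same gentle squeeze for flesh, from 1 for very soft to 9 for very firm.
2. Sample three ripe primary or secondary berries from each plot in all five blocks, and assess them that day. Enter both scores, the assessor and the date against each berry.
3. Apply the gauge before scoring, because handling softens fruit.
4. For each trait, fit score = genotype + picking date + assessor + error, treating genotype as fixed and date and assessor as random. Check the random terms and block by likelihood ratio tests, as date may absorb block. Take forward adjusted genotype means weighted by replication.
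5. Refit with genotype random to estimate genotypic variance Vg and residual variance Ve, and compute H² = Vg/(Vg + Ve/r) for r replicates. Then train the genomic model on a random 80% of progeny, correlate its predictions with the remaining means, and repeat about 100 times.
6. Return to the gauge alone only if it does at least as well on both criteria. If many loci contribute, select on genomic predictions instead of individual markers.

The evidence behind this advice is slim, and her gauge may improve with more berries or steadier fruit temperature. Hands may also struggle within uniformly firm families. Step 5 will show which measurement suits her material.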